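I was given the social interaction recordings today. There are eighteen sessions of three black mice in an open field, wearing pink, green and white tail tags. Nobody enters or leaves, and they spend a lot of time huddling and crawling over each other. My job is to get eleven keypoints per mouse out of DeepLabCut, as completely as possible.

My instinct is a multi-animal project, but that must assemble points into mice, and it sheds them in huddles even with much more labeling. Since the tags show who is who, I'll set `multianimal=False` and define 33 parts: `pink_nose`, `green_nose`, `white_nose`, and so on. Each then gets a prediction in every frame. I'll annotate all three mice by tag, with lots of huddles. Predictions can still be wrong, so my score will be correct points over all hand-labeled points in held-out scenes.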